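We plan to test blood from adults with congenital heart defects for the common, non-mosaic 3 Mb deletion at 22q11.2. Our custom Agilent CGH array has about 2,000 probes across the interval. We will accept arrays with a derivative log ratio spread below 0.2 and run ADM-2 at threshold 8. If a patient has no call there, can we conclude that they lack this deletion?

Best answer: You are reading absence from a fixed cutoff, which misleads whenever some real cases are too faint to cross it. Immunologists undercount one subset of mouse Thetis cells that way, by requiring a marker that it barely expresses.

With ADM-2, the faint cases are variants covering a few probes. They often only just clear 6, so using 8 can halve the true calls in a general screen while retaining long, shallow artifacts.

Your target has no such class. The score grows with the square root of probe count, and a log2 ratio near −1 over 2,000 probes will exceed 8 many times over. Keep your settings, and report a patient with no call as negative for the common non-mosaic deletion.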